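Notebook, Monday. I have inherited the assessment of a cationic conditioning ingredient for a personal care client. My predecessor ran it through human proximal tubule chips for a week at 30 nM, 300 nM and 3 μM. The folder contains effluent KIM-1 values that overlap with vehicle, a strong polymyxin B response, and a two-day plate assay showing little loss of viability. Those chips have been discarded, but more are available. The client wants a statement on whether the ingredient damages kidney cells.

What can I actually sign? So far, only that KIM-1 release did not rise at the nominal doses and that injury is undetermined. Cells have to make this protein and cleave it from their surface. Polymyxin triggers that, but another substance can leave it unchanged at ten times a concentration that already kills cells. The evidence for this is slim, and I cannot say how often it happens, so I need to look at this ingredient directly.

The plate result does not rescue me. It differs in both duration and format, and a dose that seems harmless there can injure a tubule over a week.

My priority is therefore a repeat run ending in death counts at all three doses, with vehicle and polymyxin alongside. I will set group sizes from chip-to-chip variability. At the end I will flow in 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 for 20 minutes at 5 μL/min, followed by 10 minutes at 37 °C. Three or more random regions per tubule will give me one percent viability value per chip: 100 × (nuclei − dead cells) / nuclei.

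Next, does the dose arrive? Greasy cations stick to plastic and concentrate inside cells, so empty effluent would be ambiguous. I will request LC–MS/MS for parent and metabolites in inlet medium, effluent and lysates, and run a cell-free chip to estimate device losses. Metabolites would demonstrate uptake.

For damage short of death, I will sequence RNA from parallel chips and follow altered pathways with functional tests, such as adhesion or sterol assays. Any confirmation in monolayers will be indirect.

If death rises while KIM-1 stays level, I will report injury that the marker missed, without claiming harm to consumers. If the direct measures are negative and exposure is confirmed, I can sign "no detectable injury", ideally after trying several donors.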